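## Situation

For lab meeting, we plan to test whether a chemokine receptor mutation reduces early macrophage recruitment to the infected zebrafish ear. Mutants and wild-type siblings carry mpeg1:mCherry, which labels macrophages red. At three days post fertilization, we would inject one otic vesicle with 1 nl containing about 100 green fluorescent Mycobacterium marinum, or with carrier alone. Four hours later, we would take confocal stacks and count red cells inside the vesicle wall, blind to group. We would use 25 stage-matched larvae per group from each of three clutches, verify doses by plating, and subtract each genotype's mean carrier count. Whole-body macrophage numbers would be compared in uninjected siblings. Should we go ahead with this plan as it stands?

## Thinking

Injection damage is the first candidate for a misleading result. An otic vesicle at three days is roughly 100 to 200 μm across and holds on the order of a nanolitre, so the injection will stretch it and may attract macrophages by itself. However, 1 nl is a customary volume for this site, and each genotype has its own carrier group. An altered wound response is therefore measured and subtracted, rather than mistaken for an altered response to bacteria.

Bacterial growth could create feedback if mutants controlled infection poorly and consequently received a stronger stimulus. Yet M. marinum takes at least four to eight hours to double, so the inoculum can barely double before imaging. There is little time for burdens to diverge, and plating checks the starting dose.

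Timing could fail if cells had not yet arrived, or if wild-type recruitment had levelled off and mutants had caught up. Macrophages moving at about 1 to 2 μm per minute from 100 to 300 μm away need roughly one to five hours. Four hours should fall within the period of accumulation. The likely yield, from several to a dozen cells, is also small beside a larval population of a hundred or more, so supply should not run out. A general shortage in mutants would appear in the whole-body counts.

The readout should cope with those numbers. A dozen cells can be resolved in confocal stacks, and mCherry is stable enough that any infection-driven fall in mpeg1 expression would not hide them within four hours. The vesicle wall provides a consistent boundary for blind scoring.

Finally, subtraction adds noise. Assuming a standard deviation of three cells, 75 larvae per group give a standard error near 0.7 cells for the difference between carrier-corrected responses. A deficit of two to three cells should be detectable, and the three clutches will show whether it repeats.

With fairly high confidence, none of these possibilities defeats the test of early recruitment. The plan should go ahead as it stands.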